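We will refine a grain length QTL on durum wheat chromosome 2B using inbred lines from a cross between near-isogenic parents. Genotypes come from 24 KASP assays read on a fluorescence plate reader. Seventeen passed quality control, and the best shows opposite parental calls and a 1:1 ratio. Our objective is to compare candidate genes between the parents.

Copy presence will be settled before any gene comparison, because an assay whose 2B target is missing might amplify 2A and still form a convincing cluster. We will place the seven rejected assays by position and ask whether adjacent ones lack signal in one parent and a consistent half of the lines. We will also Sanger sequence both parents using primers common to 2A and 2B that flank distinguishing bases. Overlapping peaks will indicate both copies, while 2A sequence alone will prompt a read-depth check for loss. Evidence for such misleading calls is limited, so neither outcome is assumed.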